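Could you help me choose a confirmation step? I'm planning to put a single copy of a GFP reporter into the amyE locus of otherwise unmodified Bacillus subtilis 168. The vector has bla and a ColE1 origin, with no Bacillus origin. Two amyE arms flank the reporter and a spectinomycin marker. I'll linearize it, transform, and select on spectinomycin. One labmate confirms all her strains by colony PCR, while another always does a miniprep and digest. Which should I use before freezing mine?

A PCR band shows that the primers found their target somewhere in the cell, so it reveals location only if the primers are placed to test location. You can place yours that way, and colony PCR is the right option.

Minipreps matter when a plasmid is supposed to replicate freely in a host that shares sequence with it. Some B. subtilis strains built by plasmid integration retain E. coli vector DNA. Backbone primers then amplify untransformed cells, and a shuttle vector may recombine into the chromosome. Your 168 has no such remnants, and you want integration. Once the locus is confirmed, having no free plasmid is the correct result.

Here is how I would proceed.

1. Transform with the linearized vector and select on spectinomycin. Plate cells given no DNA as well, to show that the selection works.

2. Restreak about six colonies on selective plates, so that you test pure clones without leftover DNA from the transformation.

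3. Design a primer pair for each junction. Put one primer in the chromosome beyond the homology arm and the other inside your cassette. Neither the vector alone nor the parent chromosome has both sites.

4. Run both reactions on each clone, with untransformed 168 and water as negative controls. Accept clones that give both products at the predicted sizes while the controls stay blank.

5. For a cheap supporting check, patch the clones and the parent on starch agar, grow them overnight, and flood the plate with iodine. The parent makes a clear halo, which is lost when amyE is disrupted. Keep a separate master plate for growing your stocks.

Skip the miniprep, and freeze two independent clones with both junctions confirmed.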